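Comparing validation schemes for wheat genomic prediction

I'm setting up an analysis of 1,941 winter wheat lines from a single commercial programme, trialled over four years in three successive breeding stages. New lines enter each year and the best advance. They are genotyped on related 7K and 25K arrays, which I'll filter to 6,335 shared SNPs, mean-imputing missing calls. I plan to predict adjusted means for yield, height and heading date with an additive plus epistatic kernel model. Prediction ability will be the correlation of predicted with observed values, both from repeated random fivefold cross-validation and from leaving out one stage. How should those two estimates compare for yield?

A wheat line enters this programme alongside siblings, shares trials and weather with them, and advances only if it performs well. Under random fivefold validation, its close relatives and trial companions usually remain in the training set. The model therefore learns both its family's merit and some of that family's response to those particular seasons. When a whole stage is withheld, much of that support disappears. Yield is especially sensitive because it has modest heritability and strong genotype-by-environment interaction.

A line reaching a later stage also stands among other selected survivors. Their genetic spread in yield is narrower, which lowers the attainable correlation, although better replication partly compensates. If an advanced line's earlier records stay in training, they will lift its prediction, so each line should be kept on one side of the split when the aim is to predict untested material.

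Genetically distinct cohorts could let the markers identify a stage and predict its mean, inflating the pooled random estimate. To dominate, this would need both clear genetic separation and large differences in adjusted means. Within one programme over four years, shared parents and advancing lines make strong separation unlikely, and the shared SNP set limits array differences. Modest structure would tend to widen the expected gap, so it does not overturn the comparison.

Random fivefold cross-validation should therefore give the higher prediction ability for yield, probably by a clear margin, with leave-one-stage-out estimates lower and more variable. The gap should generally be smaller for height and heading date. The random estimate describes filling in lines among already tested relatives, while the stage-wise estimate, with overlapping lines removed, is the more cautious guide to predicting a separate set of breeding material.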